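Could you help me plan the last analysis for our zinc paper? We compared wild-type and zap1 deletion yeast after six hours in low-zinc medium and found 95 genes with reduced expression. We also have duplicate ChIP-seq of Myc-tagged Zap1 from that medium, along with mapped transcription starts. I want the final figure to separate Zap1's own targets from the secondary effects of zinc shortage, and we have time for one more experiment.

ChIP recovers only those bound sites that crosslink and can be pulled down, so some occupied promoters look empty. Losses can reach roughly a third, though that comes from a different factor. Gauge yours against Zap1 targets established by promoter mutation.

I would therefore give the figure three groups. Search each promoter for zinc-responsive elements, paying particular attention to the stretch from 200 bp before the start to 100 bp after it. Genes with a peak on an element are likely direct, and genes with neither are likely indirect. Give no credit for smears across gene bodies. Genes with an element alone form the crucial middle group, possibly direct but with binding unconfirmed.

Compare that group with an independent, good-quality low-zinc ChIP dataset. Promote the genes it recovers, and leave the rest where they are, as both experiments could share a blind spot.

Spend your last experiment on those remaining. For a few genes, mutate the element and measure induction. For many, use CPD-seq to compare UV damage in wild-type cells, deletion cells and naked DNA. A Zap1-dependent footprint shows occupancy without fixation or antibodies, although it does not prove regulation and faint ones may be missed.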